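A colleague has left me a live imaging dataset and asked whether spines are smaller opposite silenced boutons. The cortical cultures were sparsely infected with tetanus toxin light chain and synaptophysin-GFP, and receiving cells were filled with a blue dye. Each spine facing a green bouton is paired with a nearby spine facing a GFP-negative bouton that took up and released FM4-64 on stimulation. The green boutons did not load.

Can I trust these pairs? Neighbors mislead when they are called active merely because they lack GFP, since toxin can cleave VAMP2 at expression levels too low to see. Here, though, every control bouton loaded and unloaded dye, so each has shown that it recycles vesicles. I do not need reporter-only sister cultures to obtain active controls. I will go ahead with the paired comparison, measure spine heads blind to bouton type, average the differences within each coverslip, and account for culture preparation when I calculate the confidence interval.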